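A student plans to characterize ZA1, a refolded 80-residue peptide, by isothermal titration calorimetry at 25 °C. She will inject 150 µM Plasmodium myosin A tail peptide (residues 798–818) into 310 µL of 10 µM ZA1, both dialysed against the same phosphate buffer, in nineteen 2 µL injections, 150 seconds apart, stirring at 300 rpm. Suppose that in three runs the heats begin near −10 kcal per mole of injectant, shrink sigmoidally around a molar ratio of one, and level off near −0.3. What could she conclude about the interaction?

Let's imagine that her interpretation proved wrong despite three matching runs, and ask what could have repeated unnoticed each time.

We might first suspect heat from dilution, buffer mismatch or peptide aggregates breaking up. Each injection delivers 0.3 nmol, so the early heats are about 3 µcal, comfortably measurable, while the final ones are about 0.1 µcal. An artefact would have to supply nearly all the early heat and then disappear just as the partners reach equal amounts. Mismatch gives fairly constant heats, and dissociation usually gives a gradual decline. With shared dialysis buffer and a plateau at only 3% of the initial signal, neither is a convincing explanation. A peptide-into-buffer run would refine the subtraction.

We should also consider the concentrations, which repeats from the same stocks cannot check. Some refolded ZA1 could be inactive, and a 21-residue peptide can escape during dialysis. But if half the ZA1 were inactive, we would see the transition near 0.5, while peptide loss would push it above one. A substantial error could hide only through a coincidental compensation. Measuring concentrations after dialysis is enough for this purpose. Her 38 µL total reaches a molar ratio of nearly two, so she also has room to see saturation.

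She can conclude that ZA1 binds the myosin A tail peptide directly, saturably and exothermically, with approximately 1:1 stoichiometry. The enthalpy is roughly −10 kcal/mol after subtracting the small background, and phosphate contributes little ionization heat. A resolved sigmoid at 10 µM suggests a dissociation constant of roughly 10 nM to 1 µM, with the actual value coming from a one-site fit. If only one or two points fall within the transition, she should report an upper limit. These conclusions apply to the isolated tail peptide in this buffer at 25 °C.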